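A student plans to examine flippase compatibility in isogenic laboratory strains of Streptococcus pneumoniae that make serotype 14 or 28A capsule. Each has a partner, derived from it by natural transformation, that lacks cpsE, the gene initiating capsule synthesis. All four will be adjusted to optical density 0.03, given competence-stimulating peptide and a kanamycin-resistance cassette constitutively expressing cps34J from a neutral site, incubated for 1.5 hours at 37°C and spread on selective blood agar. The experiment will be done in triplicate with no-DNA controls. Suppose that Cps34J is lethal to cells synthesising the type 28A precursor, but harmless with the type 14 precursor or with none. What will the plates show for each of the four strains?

Competence-stimulating peptide induces DNA uptake, and a colony forms on kanamycin only if a cell integrates the cassette and survives expressing Cps34J. Deleting cpsE prevents capsule precursor synthesis, removing the basis of toxicity.

Capsule can reduce uptake, but could that alone empty a plate? This is unlikely here, because both encapsulated parents were already naturally transformed to make their cpsE partners.

The encapsulated 28A strain will therefore give no colonies, or a few escapees with mutations disabling capsule synthesis or cps34J. The 28A ΔcpsE, encapsulated type 14 and type 14 ΔcpsE strains will all give many transformants, although counts may be lower with capsule. The no-DNA plates should remain empty.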